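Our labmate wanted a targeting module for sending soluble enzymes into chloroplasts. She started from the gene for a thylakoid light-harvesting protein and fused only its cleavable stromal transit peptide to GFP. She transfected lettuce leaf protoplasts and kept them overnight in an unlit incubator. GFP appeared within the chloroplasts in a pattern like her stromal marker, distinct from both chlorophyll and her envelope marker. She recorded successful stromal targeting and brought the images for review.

The construct carries only the transit peptide, with none of the mature protein's membrane segments. Once that peptide is cleaved after import, what remains is essentially soluble GFP, whose proper destination is the stroma.

The gene's origin and the unlit incubator might otherwise give a reviewer pause. A fusion containing a thylakoid membrane protein can be imported in darkness yet fail to complete its journey, and such a construct should be retested in light before anyone calls it stromal. Her reporter has no onward journey to interrupt. Import continues in the dark, and soluble stromal GFP is expected to stay where it is when illuminated.

Her routine was therefore suitable, and her reading stands. To document it, she should measure correlation with chlorophyll and with the envelope marker across some 16 cells. She can expect a chlorophyll value close to zero and little agreement with the envelope signal. She can then go on to attach the module to her enzymes, using the same incubation for those soluble fusions.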